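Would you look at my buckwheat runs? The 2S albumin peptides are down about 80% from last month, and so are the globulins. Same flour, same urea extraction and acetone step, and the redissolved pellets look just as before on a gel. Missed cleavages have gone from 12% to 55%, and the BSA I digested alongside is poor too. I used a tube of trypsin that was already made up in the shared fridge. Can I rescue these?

Yes, very probably. The shared trypsin has most likely lost activity: missed cleavages have soared and the BSA failed too, while the gel shows your protein is still there.

Make up fresh sequencing-grade trypsin. Check that the digests are near pH 8 and below 1 M urea, add enzyme at 1:50 by weight, and incubate overnight at 37 °C. Acidified samples need neutralising first, and desalted ones should be dried and redissolved in 50 mM ammonium bicarbonate.

Before committing them all, digest BSA with old and fresh trypsin side by side. If only the fresh works, you have your answer. If both fail, remake the buffer and check the urea dilution.

Look for missed cleavages returning to about 12%. If they stay high, or you need a close quantitative comparison with last month, start again from the redissolved pellets or flour. Freeze the new trypsin in single-use aliquots in 50 mM acetic acid at -80 °C.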